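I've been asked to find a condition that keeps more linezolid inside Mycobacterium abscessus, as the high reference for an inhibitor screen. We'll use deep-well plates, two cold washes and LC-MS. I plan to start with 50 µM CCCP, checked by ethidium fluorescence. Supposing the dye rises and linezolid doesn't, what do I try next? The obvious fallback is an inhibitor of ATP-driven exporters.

That fallback assumes that a reporter can speak for the molecule I care about. But a reporter's response only shows that the treatment works on the reporter, in its own assay. If I eliminate a mechanism on that basis, I may be eliminating something I never tested.

Ethidium is my reporter, and it is known to part company with linezolid in this organism. CCCP can raise the dye and leave the drug flat, although depleting an MmpL transporter, from a proton-driven family, raises the drug. Perhaps the substrates differ in sensitivity to the gradient, or perhaps dense cells and long incubations weaken CCCP. It's unresolved. Either way, turning to ATP-driven pumps could cost me my best reference.

I'll match the assay conditions, but record any null as "no detectable CCCP effect". Next I'll deplete candidates from several families, MmpLs included, by CRISPR interference for 18–24 hours, with a non-targeting control. Half of each culture gets an hour in 4% paraformaldehyde, and both halves get 20 µM linezolid for four hours. I want a knockdown that accumulates more than its undepleted counterpart only when alive. I'll adopt it as the reference if a guide-resistant copy, with its operon partner, lowers accumulation and a similarly expressed inactive copy doesn't.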